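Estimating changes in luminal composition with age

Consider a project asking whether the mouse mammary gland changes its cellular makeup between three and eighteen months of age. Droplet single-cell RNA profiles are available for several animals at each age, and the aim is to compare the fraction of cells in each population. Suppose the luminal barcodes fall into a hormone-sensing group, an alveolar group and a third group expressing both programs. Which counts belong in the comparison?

Every fraction depends on whether the third group consists of single cells. In this tissue, some such groups show the hallmarks of doublets, in which two cells share a barcode. Trimming the percentage expected from loading falls short, because that figure covers only chance co-encapsulation. These groups can imply an overall rate several times higher, probably because neighbors stay attached during dissociation.

Begin by clustering animals individually. Look for raised transcript and gene counts without distinguishing markers, and score the cell cycle. Retain groups with singlet-level counts or their own genes, such as Mki67. Next, see whether DoubletFinder calls gather in the suspect group. An expected rate of 20%, pN = 0.25 and a sample-specific pK are workable. Finally, average the two parents' mean normalized profiles and correlate this synthetic doublet with the group's mean, comparing each parent alone too. A correlation of 0.99 or more is a working criterion, insufficient by itself.

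Exclude groups showing all four signs and report them as putative doublets. Merge, screen again at 10%, and calculate the age comparison from what remains.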